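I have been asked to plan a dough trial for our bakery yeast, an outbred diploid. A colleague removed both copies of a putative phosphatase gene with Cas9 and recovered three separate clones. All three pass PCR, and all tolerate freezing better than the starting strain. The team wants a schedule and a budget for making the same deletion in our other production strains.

The whole budget assumes that this yeast can spare the gene and that losing it improves freezing tolerance. Do three matching clones establish either? Editing can make much of a chromosome homozygous, and if only such cells survive the deletion, every clone will share that loss of heterozygosity (LOH). Our PCR would look exactly the same.

So my first expense is genome sequencing of the immediate parent, the three nulls, and some single-allele deletions and unrelated Cas9 edits. Wherever the parent is heterozygous, I will plot alternate reads over total reads by position, watching for stretches that leave 0.5 for 0 or 1, including tiny ones beside the gene. Twice the depth in each 500-base window, divided by median nuclear depth, will tell me whether two copies remain.

Equally frequent LOH in the controls would point to our protocol. LOH only in nulls, keeping the same haplotype, would hint at selection, though three clones could coincide.

If the nulls are clean, the trial proceeds. If all have long tracts, I will postpone it, compare each with its own add-back for freezing tolerance, and test survival by shutting off a covering copy in cells verified as still heterozygous.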